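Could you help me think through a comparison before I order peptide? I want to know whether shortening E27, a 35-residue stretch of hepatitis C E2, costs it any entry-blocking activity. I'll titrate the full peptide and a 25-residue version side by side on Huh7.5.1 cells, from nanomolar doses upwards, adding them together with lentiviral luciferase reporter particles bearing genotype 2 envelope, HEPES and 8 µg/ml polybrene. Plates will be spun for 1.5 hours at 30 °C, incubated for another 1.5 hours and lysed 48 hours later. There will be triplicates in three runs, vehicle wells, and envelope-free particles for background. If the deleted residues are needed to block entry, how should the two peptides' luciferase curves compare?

The 25-residue peptide should leave more luciferase signal than E27 across the doses where E27 works. The full peptide should give a falling sigmoidal curve, while the shorter one should be shifted to higher concentrations if it retains some activity, or stay near vehicle if it has none.

Luciferase at 48 hours reflects how many particles entered, so weaker blocking means more light. A peptide could also lower the signal by affecting the lentiviral core or the reporter, but to erase this difference, the short peptide would need such an effect at the doses where E27 blocks entry. Nothing here suggests that, and a truncation is unlikely to gain an activity that its parent lacks. Nonspecific effects are most plausible at high micromolar doses, and titrating from nanomolar should reveal the separation before then. Spinning, polybrene and the particle stock are shared by both arms.

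Subtract the envelope-free background, normalise to vehicle and compare fitted IC50 values across the three runs. If the short peptide never reaches 50% inhibition, report its IC50 as above your highest dose.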